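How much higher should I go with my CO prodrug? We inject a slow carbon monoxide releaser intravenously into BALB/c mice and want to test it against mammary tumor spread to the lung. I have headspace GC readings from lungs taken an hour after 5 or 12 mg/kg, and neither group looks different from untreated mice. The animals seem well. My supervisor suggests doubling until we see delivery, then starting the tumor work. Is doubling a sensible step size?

Escalating until tissue CO rises is the usual instinct, but it can take you straight past an effective dose. GC also measures the lung's large endogenous pool, whose scatter can bury a transient increment. You need about 16×(SD/difference)² mice per group, so detecting 1 pmol/mg with an SD of 1.5 takes 36. Your flat readings don't establish failed delivery.

Take your present doses into a two- to four-week tumor pilot. Start with about six mice per group, and give each dose a matched CO-depleted control. If you compare schedules, run them concurrently at equal weekly totals.

Image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations, clustered by mouse. Agree beforehand to advance the lowest tolerated dose with a worthwhile effect and a 95% interval for d entirely below zero. Confirm with histology.

Tissue CO can rise with other donors, models or sampling times, but let it guide dosing only once you've shown that it tracks response in your mice.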